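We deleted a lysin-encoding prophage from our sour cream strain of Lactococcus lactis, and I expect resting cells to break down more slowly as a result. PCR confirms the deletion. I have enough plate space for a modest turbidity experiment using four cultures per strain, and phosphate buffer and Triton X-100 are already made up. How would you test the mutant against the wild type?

Compare washed cells at 37 °C in buffer containing no detergent. Warmth speeds lysis that may be uninformatively slow at 30 °C, whereas speeding it with Triton can erase a membrane-dependent difference.

From the same suspensions, also run 37 °C with 0.05% Triton, and 30 °C with and without it. Keep the warmer pair if space runs out. Track percentage loss of blank-corrected OD600 every 15 minutes, judging each condition's strain gap against replicate spread. Precedent is limited and your mutant could even lyse faster, so repeat the run before concluding.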